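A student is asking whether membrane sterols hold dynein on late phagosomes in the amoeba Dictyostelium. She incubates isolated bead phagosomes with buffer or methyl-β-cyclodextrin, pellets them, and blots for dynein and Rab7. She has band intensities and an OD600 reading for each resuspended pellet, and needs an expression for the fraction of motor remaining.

Within the linear range, band intensity is proportional to beads loaded, N, times protein per bead. Dividing two bands cancels N, leaving:

Treated ratio / control ratio = dynein fraction retained / Rab7 fraction retained.

Extracted macrophage phagosomes keep their dynein but lose roughly half their Rab7 and flotillin, so this yields a spurious 2. Their transport can still fail as dynein clusters spread out.

Instead, obtain N from OD600 using bead standards:

Fraction retained = (band/N) treated / (band/N) control.

Findings vary between labs, and amoebae may differ, so calculate this for both proteins.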